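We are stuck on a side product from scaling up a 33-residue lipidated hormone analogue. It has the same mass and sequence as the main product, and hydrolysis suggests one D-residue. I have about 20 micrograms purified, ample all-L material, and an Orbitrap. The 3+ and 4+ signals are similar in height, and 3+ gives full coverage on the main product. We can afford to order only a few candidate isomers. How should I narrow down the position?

Compare fragment intensities with your all-L material using higher-energy collisional dissociation.

1. Settle the precursor charge before using any side product, because this can decide whether you learn anything. The 3+ ion is attractive for its less mobile protons, but it can deliver full coverage while concealing a site that 4+ reveals. Nobody knows why. For a scarce, long lipidated peptide like yours, choose 4+. Better still, make one of your orders a central epimer and test both charges on it.

2. Begin at 20% normalised collision energy. The useful range is roughly 15–30%, and you should expect differences to fade towards 40%. Tune for contrast between epimer and reference, which need not peak where signal does.

3. Record about twenty spectra per sample under identical conditions. Include independent all-L runs.

4. Assign b and y ions within 10 ppm, treating each fragment charge separately. Divide every intensity by the sum of all matched fragments in that spectrum.

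5. For each y²⁺ ion, compute ΔI = mean normalised side-product intensity − mean normalised reference intensity, and run a t-test on the replicates. The b and y³⁺ ions tend to say much less. Comparing the independent all-L runs should give ΔI near zero.

6. Plot ΔI against cleavage position and select the largest significant positive value. Your y(n) comes from cleavage after residue 33 − n, and the D-residue is usually that residue or the preceding one. If y16 rose most, for instance, you would suspect 17 or 16.

7. Quote a window of about three residues, since the offset varies. Order those epimers and check which reproduces the profile.

Keep your fraction pure, because all-L carryover dilutes the change and trace detection is unproven. Expect a marker only from roughly the middle third of the chain, and do not read a flat plot as absence of epimerisation. The approach rests on one peptide and one instrument, so your synthetic confirmation matters, and multiple D-residues would need separate validation.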